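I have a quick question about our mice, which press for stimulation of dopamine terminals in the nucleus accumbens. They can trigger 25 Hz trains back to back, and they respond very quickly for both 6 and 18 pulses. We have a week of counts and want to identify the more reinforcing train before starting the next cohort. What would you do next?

Both trains may have your mice pressing as fast as they can, hiding any difference. Add an uncued 1 s lockout after each train ends, and compare presses with immediate re-arming in the same animals. A stronger train should better sustain responding across the gap. Results differ among labs, and terminals may differ from cell bodies, so pilot the wait. Lengthen it slightly if both rates stay high, and shorten it if both collapse, as can happen by 3 s.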